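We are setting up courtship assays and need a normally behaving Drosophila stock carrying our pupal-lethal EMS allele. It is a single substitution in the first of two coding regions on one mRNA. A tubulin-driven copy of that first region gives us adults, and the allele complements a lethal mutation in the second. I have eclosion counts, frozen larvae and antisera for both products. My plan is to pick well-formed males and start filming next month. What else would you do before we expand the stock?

I would rebuild the transgene with both coding regions intact in their natural arrangement, keeping the tubulin promoter that already works. A substitution in a shared mRNA can lower the second protein too. Your complementation result shows only that there is enough for survival. Courtship may need more, and sluggish reference males would conceal impairment in your experimental groups.

Such depletion is documented for only one allele, so measure it in yours. Blot replicate larval samples from controls, unrescued mutants and both rescue stocks. Divide the second protein's band by its loading control, then by that ratio in controls. A deficit corrected only by the complete construct means that your allele affects both products. If the mutants have normal levels, your present construct remains suitable.

Before picking males, score every emerging adult for malformations and any known signs of losing the second protein, because choosing the best hides incomplete rescue. Compare courtship with background-matched wild type. Finally, check for excess dosage using zero, one and two transgene copies in wild type, with matched insertion-site controls.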